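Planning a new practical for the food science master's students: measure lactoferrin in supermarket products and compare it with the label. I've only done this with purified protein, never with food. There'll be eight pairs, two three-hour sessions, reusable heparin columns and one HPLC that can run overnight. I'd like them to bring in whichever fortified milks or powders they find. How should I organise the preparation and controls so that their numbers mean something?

Use session one for extraction and heparin clean-up, run the HPLC overnight, and keep session two for interpretation. Give every pair a spiked sample and a shared control powder, so they can distinguish a low product from poor technique.

1. Collect labels two weeks ahead and require a stated lactoferrin amount. Steer students towards powders and pasteurised milks. UHT products often read low because denatured lactoferrin binds poorly, and hydrolysed formulas can give poor recovery. Keep spare products.

2. Rehearse everything with one fortified powder, which becomes the control. Prepare buffers and standards beforehand.

3. Have each pair prepare four tubes: their product twice, their product spiked before extraction at about the label level, and the control. Run a reagent blank yourself. Two columns per pair will ease the timing.

4. Follow the column supplier's protocol. Typically, make 1 to 5 g of powder or 10 g of milk up to 50 mL with phosphate buffer near pH 8, no warmer than 40 °C. Centrifuge cold at about 10,000 g for 15 minutes and take the layer beneath the fat, since fat blocks columns.

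5. Load about 10 mL, staying below half the column capacity including the spike. Wash with 10 mL, then elute with 3 to 5 mL of buffer containing 1 M NaCl, recording the volume. Regenerate between samples and check a blank elution for carryover.

6. Use a wide-pore C4 column, a water and acetonitrile gradient with 0.1% TFA, and detection at 280 nm. Calibrate from about 10 to 200 mg/L in elution buffer, repeating a standard every ten injections. Around 45 injections at 20 minutes take 15 hours, so cool the autosampler.

Plain phosphate often works well, but spike any hydrolysed formula yourself beforehand. If recovery is low, extract twice and pool, then if needed try pH 6.0 phosphate with 2 M urea, 80 mM NaCl, 4 mM EDTA and 0.16% Tween 20 to aid release and binding. Results vary between laboratories, so recheck the spike before accepting that product.

Agree limits beforehand, such as 80 to 110% recovery and duplicates within 15%. Have students check whether labels refer to powder or prepared drink, and report native lactoferrin, since a shortfall need not mean mislabelling. Keep your rehearsal chromatograms in case the run fails.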